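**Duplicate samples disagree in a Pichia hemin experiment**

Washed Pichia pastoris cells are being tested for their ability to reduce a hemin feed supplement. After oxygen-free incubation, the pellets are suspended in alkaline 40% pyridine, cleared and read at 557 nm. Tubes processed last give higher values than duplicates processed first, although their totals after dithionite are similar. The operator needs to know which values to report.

**Likely cause**

Reduction is continuing in the extraction tube. Concentrated pyridine is thought to breach membranes and free the cells' own reductants. Even the earliest readings may be too high, and there is no accepted factor to subtract, so repeat the experiment. Merely standardizing the wait would leave the bias in place.

**Remedy**

Lower the pyridine that reaches the cells. At 10–20%, the signal changes little, even with NaOH present. Exclude air throughout, use freshly deoxygenated solutions, and skip ferricyanide.

1. Expose 5–10 OD600 units of washed yeast to 5 µM hemin in 500 µL phosphate-buffered saline, preparing tubes for harvests over several hours.
2. Collect the cells and discard the buffer.
3. Disperse them in 600 µL of **10% pyridine in 0.2 M NaOH**. Stop after **1–2 minutes** by spinning at full speed. Resist soaking or disrupting a pellet that retains color.
4. In a new tube, blend 500 µL supernatant with 125 µL of the saline and 375 µL of 40% pyridine in 0.2 M NaOH. Pyridine thus reaches 20% with no cells present.
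5. Stopper 900 µL in a cuvette before it leaves the chamber, and take four scans from 500 to 600 nm inside 15 minutes.
6. Finish with 10 µL of 0.5 M dithionite in 0.5 M NaOH and another scan.
7. Subtract blank and baseline, and express the earlier A557 as a percentage of the final one. Report the increase per hour of incubation, since time-zero samples can already appear partly reduced.

**Confirming the fix**

The four scans should coincide. Continued growth suggests leaked cell material, while fading suggests a bad seal. Rates should be proportional to cell number, and a tube without yeast should lack a ferrous peak.

These conditions rest on sparse evidence. For Pichia, test 10%, 20% and 40% side by side and select the mildest that gives a steady signal and sufficient total heme. Steadiness by itself does not prove that nothing was reduced during the wash.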